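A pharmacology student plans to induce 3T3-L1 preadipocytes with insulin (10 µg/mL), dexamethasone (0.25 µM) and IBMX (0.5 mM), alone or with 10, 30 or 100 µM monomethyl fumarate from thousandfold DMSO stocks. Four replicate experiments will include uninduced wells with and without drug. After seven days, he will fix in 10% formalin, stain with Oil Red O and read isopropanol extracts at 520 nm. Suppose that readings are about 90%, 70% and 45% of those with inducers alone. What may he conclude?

The signal begins as triglyceride made by differentiating cells. Drug-treated wells also receive 0.1% DMSO, which the inducer-only wells apparently lack. That concentration is normally well tolerated by 3T3-L1 cells, and separate thousandfold stocks make it identical at every dose. It might contribute to the first 10% drop, so matching the solvent is sensible, but it cannot explain the progression from 90% to 45%.

The lipid must then remain in attached cells through culture, fixation and washing. Cell loss would lower the reading, but explaining the top dose this way would require losing roughly half the lipid-bearing cells. Monomethyl fumarate is much less thiol-reactive than dimethyl fumarate, making such toxicity unlikely at these concentrations. Loss on that scale should also be apparent on inspecting the induced and uninduced drug-treated monolayers before extraction. Reduced clonal expansion could contribute, but that is itself part of the adipogenic programme.

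Finally, dye partitions into droplets and is recovered in isopropanol, along with some bound to plastic and other cell material. The uninduced wells estimate this background, which tends to understate inhibition if left unsubtracted. The drug is washed away and does not absorb appreciably at 520 nm.

He may conclude that monomethyl fumarate reduces neutral lipid accumulation during induced 3T3-L1 differentiation in a concentration-dependent manner, lowering staining by about 30% at 30 µM and 55% at 100 µM, with a marginal effect at 10 µM. This is consistent with inhibited adipogenesis, although it does not identify the mechanism or distinguish fewer adipocytes from less lipid in each.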